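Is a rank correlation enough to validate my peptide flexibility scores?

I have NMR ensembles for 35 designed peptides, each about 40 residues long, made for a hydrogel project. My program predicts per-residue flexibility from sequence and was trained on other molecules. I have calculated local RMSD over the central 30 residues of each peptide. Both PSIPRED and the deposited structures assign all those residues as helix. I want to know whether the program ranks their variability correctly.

The usual approach is to correlate predictions with RMSD, and its flaw in most proteins is that merely telling loops from helices and strands earns a positive score. There you would need to beat a rule that ranks predicted coil above strand above helix.

However, every residue you score is helical, by both prediction and observation. Recognizing secondary structure cannot help order them. The rule would give them all one value, and its correlation would be undefined. Your ordinary analysis is the right one.

Calculate Spearman's correlation separately for each peptide, giving ties their average rank. Report the median and spread, and test the correlations against zero with a Wilcoxon signed-rank test. Treat peptides as the units, since neighboring residues are not independent, and group any nearly identical designs. Plot the profiles too, to see whether agreement extends beyond fraying toward the ends.

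A consistently positive result shows that the program ranks local ensemble variability within these helices. Claims about amplitudes or rates need something like relaxation data, because sparse restraints also widen ensembles.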